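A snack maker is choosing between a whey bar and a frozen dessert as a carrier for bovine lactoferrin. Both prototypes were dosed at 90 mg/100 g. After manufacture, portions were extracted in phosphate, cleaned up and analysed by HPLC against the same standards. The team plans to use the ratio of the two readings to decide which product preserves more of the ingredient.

Each reading equals the surviving heparin-binding content, L, multiplied by analytical recovery, r. The observed ratio is therefore (L₁/L₂) × (r₁/r₂). Shared standards do nothing to cancel the second factor, so a food that holds onto lactoferrin appears to destroy it.

To isolate r, fortify another portion by a known increment before extracting. Its reading rises by r times that increment, making r the rise divided by the addition. Obtain it separately for each prototype, initially extracting twice with warm phosphate at pH 8. That simple buffer frequently succeeds, yet even for partially hydrolysed formula, laboratories diverge without an established explanation.

When r falls short of 0.90, reason from the possible losses. Association with food calls for 2 M urea, which heparin binding tolerates. Stray electrostatic binding calls for 80 mM NaCl, metals that hinder capture for 4 mM EDTA, and probable hydrophobic association for 0.16% Tween 20. Supply them jointly in pH 6.0 phosphate, as higher pH erodes the gain. These contents are under 100 mg/100 g, so two or three extractions may help.

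Support for this remedy is narrow and confined to dairy foods. Determine r again in both snacks before comparing them, remembering that fresh additions say nothing about recovery of denatured protein.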